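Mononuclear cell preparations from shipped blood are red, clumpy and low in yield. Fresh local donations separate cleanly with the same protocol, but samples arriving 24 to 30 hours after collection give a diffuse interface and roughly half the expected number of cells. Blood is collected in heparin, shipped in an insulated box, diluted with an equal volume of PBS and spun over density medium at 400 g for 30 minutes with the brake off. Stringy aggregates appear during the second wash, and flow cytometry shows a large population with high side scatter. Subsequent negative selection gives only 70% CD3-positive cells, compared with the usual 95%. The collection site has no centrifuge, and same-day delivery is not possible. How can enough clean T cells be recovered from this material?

The likeliest problem is granulocyte contamination. After a day in transit, neutrophils become less dense, settle at the interface and release DNA that traps lymphocytes. I would switch to RosetteSep human T cell enrichment on the whole blood, which crosslinks unwanted cells to red cells so that they pellet.

- Bring blood and reagents to room temperature. Add 50 µL of cocktail per mL of blood and incubate for 20 minutes.
- Dilute equally with PBS containing 2% serum, layer, and spin at 1,200 g for 20 minutes with the brake off.
- Wash at 300 g for 10 minutes. If strings appear, use 100 µg/mL DNase I for 15 minutes in medium containing magnesium and calcium, without EDTA, then strain.
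- Lyse with ammonium chloride if the pellet remains red.

If you also need other mononuclear cells, use a granulocyte depletion cocktail instead. Should purity stay low, add CD15 depletion, or bypass the gradient with whole blood CD4 and CD8 positive selection if bound beads are acceptable.

Temperature extremes worsen separation, so ship with room temperature phase change packs and a logger, aiming for 18 to 25°C.

Split the next shipment between the old and new methods, counting viable CD3-positive and CD66b-positive cells before and after. Healthy blood typically yields 0.5 to 1 million T cells per mL, so request extra volume to cover shipping losses.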